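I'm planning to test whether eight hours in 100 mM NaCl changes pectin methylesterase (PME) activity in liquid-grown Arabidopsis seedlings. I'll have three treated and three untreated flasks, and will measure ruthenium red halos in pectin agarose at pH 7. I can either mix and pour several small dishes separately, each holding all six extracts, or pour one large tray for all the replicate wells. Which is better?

Think about what a single tray does: it gives every sample the same working conditions, when working conditions are what you changed in the flasks. Wherever a treatment acts through the fluid bathing an enzyme, standardising that fluid removes the treatment along with the noise. Your seedlings differ in the salt reaching their walls, but their extracts would not differ in the salt they meet in the tray. Expect tidy, similar halos, and a false impression that PME ignores salt.

Salt does increase the activity of these extracts when it is present during the reaction. The likely explanation for the matching halos is that plants keep the same amount of PME and salt makes it work harder.

Choose the small dishes, and make them differ. Supplement one with water, one with 100 mM NaCl, and one with 100 mM NaNO₃ to ask whether chloride is needed. Use 500 mM KCl for extraction, with no NaCl. Put 5 µg of each extract on every dish in equal volumes, alongside boiled extract, since additives could affect staining. Then compare each extract with itself across dishes. Save some seedlings too, and compare their wall pectin using the 2F4 antibody, because a plate cannot tell you whether de-esterification increased in the plant.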